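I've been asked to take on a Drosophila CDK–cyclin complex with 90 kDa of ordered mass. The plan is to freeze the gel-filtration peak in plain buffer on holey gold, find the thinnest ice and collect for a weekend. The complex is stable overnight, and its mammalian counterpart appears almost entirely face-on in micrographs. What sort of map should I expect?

All the quality checks here concern the protein in solution, whereas I'll be imaging it squeezed between two surfaces. A well-behaved molecule can still have one side that clings to an air–water boundary. That is probably why some specimens offer almost a single view, leaving depth poorly measured.

Given the counterpart, I suspect I'll get handsome 2D classes and density drawn out along the face-on direction. The overall resolution figure might flatter a map that I can't build into. I can't be sure for the fly protein, but a weekend is an expensive way to find out.

Small CDK–cyclin complexes can be rescued at the freezing stage with a short, lysine-rich peptide, so I'll order the known 21-residue one beforehand. It rests on one laboratory's experience, and I won't assume that I'll reach 2.3 Å. I'll freeze at 0.4 mg/mL, with 200 µM peptide and with none, then run at least 500 movies through live 3D refinement. If it helps, I should see wider angular coverage and more even directional resolution than in the control. Only an unstreaked map gets the weekend.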